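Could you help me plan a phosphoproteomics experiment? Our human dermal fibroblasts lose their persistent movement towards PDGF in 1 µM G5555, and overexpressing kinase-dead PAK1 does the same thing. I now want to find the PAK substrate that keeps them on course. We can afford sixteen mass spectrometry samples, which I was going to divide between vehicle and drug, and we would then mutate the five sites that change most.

Establish that persistence needs a PAK substrate before paying to find one. Drug-bound and kinase-dead PAK both still bind partners, and in fibroblasts they appear to act as scaffolds that drive excess PI3K signalling. That could explain both phenotypes and many of your top hits.

1. Compare drug with vehicle for phospho-AKT/total AKT, spreading and cortactin rings, scoring at least 100 cells per replicate. Labs disagree on this effect, so you need your own measurements.
2. Track cells in vehicle, G5555, 10 µM LY294002 and both drugs, added an hour beforehand, each with and without the gradient.
3. Divide net displacement by path length over equal durations, then subtract each treatment's no-gradient value. This response must survive LY294002 alone for the test to be informative.
4. Verify that the combination suppresses any excess signalling while PAK stays inhibited.

If G5555 no longer reduces the response in LY294002, persistence can run without PAK catalysis there, and I would rethink the screen. If a defect remains, run four replicates of all four treatments and prioritise sites that fall with both drugs relative to LY294002 alone.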